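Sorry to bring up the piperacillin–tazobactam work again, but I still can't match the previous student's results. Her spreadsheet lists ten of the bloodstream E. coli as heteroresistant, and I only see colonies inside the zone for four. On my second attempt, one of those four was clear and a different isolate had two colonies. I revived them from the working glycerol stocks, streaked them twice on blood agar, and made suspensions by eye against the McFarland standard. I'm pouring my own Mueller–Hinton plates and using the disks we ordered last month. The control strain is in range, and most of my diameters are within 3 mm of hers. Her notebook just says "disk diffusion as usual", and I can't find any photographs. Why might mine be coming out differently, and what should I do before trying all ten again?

Most likely you are sampling rare cells near the detection limit. When a plate averages one or two inner colonies, getting none is common, which fits your own repeats disagreeing. Your diameters and control argue against a major technical fault.

Three other differences could contribute:

- Resistance may have faded during passage, since it often depends on unstable beta-lactamase gene amplification. Use the earliest stocks, streak once and sample several colonies.
- She may have used heavier lawns. Set yours to 0.5 McFarland with a densitometer.
- She may have read later or counted pinpoints. Photograph and count at 18, 24 and 48 hours, keeping late reads separate.

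Before repeating all ten, ask her or your supervisor which stocks, medium, disk strength and definition she used. EUCAST disks contain 30/6 µg and CLSI disks 100/10 µg.

Then pilot one consistent positive, one variable isolate and two negatives, comparing earliest and working stocks in triplicate on 4 mm deep agar. Scatter between replicates points to chance, while a consistent stock difference points to loss. Confirm that a few inner colonies are E. coli with raised MICs.

If results remain patchy, use population analysis on fresh plates with tazobactam fixed at 4 mg/L. Disks alone cannot establish that either list is right.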